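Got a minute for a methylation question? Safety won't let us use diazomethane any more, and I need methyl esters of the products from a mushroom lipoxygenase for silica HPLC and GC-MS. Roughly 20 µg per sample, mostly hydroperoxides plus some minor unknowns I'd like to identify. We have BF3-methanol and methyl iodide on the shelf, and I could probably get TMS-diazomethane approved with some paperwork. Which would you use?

I'd do the paperwork for TMS-diazomethane. It is fast and mild, so it gives your unknowns the best chance of surviving. BF3-methanol destroys hydroperoxides and epoxides and creates methoxy artifacts.

Dissolve the sample in 100 µL of toluene/methanol (4:1), add 2 to 5 µL of the 2 M reagent, enough to stay yellow, and leave it for 10 to 20 minutes at room temperature. The methanol is needed for clean conversion. Evaporate just to dryness under nitrogen and redissolve in HPLC solvent. Do everything, including evaporation, in the hood, because although the reagent is much less explosive than diazomethane, inhaling it can be fatal.

Methyl iodide is a reasonable stopgap, also in the hood. Use 10 µL with 10 µL of diisopropylethylamine in 100 µL of dry acetonitrile for about an hour, and check conversion by TLC. Base can turn hydroperoxides into ketones, so this suits reduced samples best.

Hydroperoxides won't survive GC anyway, so reduce that portion first with about 50 µg of triphenylphosphine for 15 minutes, then methylate and silylate with BSTFA. Keep some unreduced for HPLC, since peaks that shift on reduction reveal which unknowns are peroxides.

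Try the procedure on 13-HPODE first, and include a reagent blank so you don't chase silicon-containing impurities as products.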